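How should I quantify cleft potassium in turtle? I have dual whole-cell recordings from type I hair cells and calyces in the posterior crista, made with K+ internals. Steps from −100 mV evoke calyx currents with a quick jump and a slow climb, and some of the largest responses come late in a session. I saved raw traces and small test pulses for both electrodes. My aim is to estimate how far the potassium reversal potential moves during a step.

Best answer: First establish which sweeps had an intact hair cell. If that seal gives way, depolarizing commands can push K+ from the pipette directly onto the calyx. The result is graded, has both your components and would survive glutamate antagonists, so choosing the largest responses could select your failures.

Check every block, trusting the first three steps most.

1. With leak subtraction off, divide the hair cell's holding voltage by its holding current. You want more than roughly 100 MΩ. Drawing −10 nA at −100 mV means 10 MΩ, essentially a bare pipette.

2. Inspect ±10 mV pulses around −100 mV. A membrane produces capacity transients. Without one, current rises as quickly as your filter permits. Slow creep during large steps does not prove a cell is there.

3. Plot the offset-corrected presynaptic current-voltage relation. Require nonlinear activation, with tails in the traces. A line through the origin means failure. Go by shape, since real conductance can approach an open electrode's.

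4. Compare the edges of the calyx response. Matching jumps suggest artifact. Real responses build gradually, fall abruptly on repolarization and then decay in several phases.

5. Fit the calyx's slow relaxation after its own +10 mV step. Agreement with the evoked time constant within about 10% also suggests artifact.

Drop failed blocks, which show at most that the calyx responds to K+.

For the rest, correct voltages for series resistance and take the end-of-step (ss) and immediate tail values. Calculate G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G. Accumulation should move Erev positive as outward current increases. In separate pairs, 15 mM 4-aminopyridine plus 30 mM TEA inside the hair cell should nearly eliminate both evoked currents. Calyx action currents mirrored instantly in the hair cell support fast coupling.

These cutoffs rest on limited mouse evidence, so compare them with your own clearly intact pairs. Partial failures may be subtler.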